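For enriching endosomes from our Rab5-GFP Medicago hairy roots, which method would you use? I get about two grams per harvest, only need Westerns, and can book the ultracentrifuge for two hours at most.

I would use detergent-free immunoisolation on anti-GFP magnetic beads, straight from a cleared extract. Two grams should be enough for Westerns, and you won't need the ultracentrifuge.

- Rinse and blot fresh roots, then chop and grind on ice in 4 to 6 ml of 50 mM HEPES pH 7.5, 0.3 M sucrose, 50 mM KCl and 2 mM EDTA. Add 1 mM DTT and protease inhibitors fresh, plus 1% PVPP for phenolics.
- Filter through Miracloth, then spin for 10 minutes each at 1,000 and 8,000 × g. Save the pellets initially to check for Rab5 losses.
- Rotate the supernatant with 25 to 50 µl of beads for 30 to 60 minutes at 4 °C. Choose nonporous beads, since vesicles cannot reach the antibody inside agarose.
- Wash gently four times, move to a fresh tube and elute in SDS sample buffer.

Run roots expressing free GFP alongside. Blot for an endosomal membrane protein such as VSR, plus BiP and plasma membrane H+-ATPase for contamination, because recovering Rab5 alone doesn't prove you caught membranes.

If soluble Rab5-GFP swamps the beads, first spin the membranes onto a 45% sucrose cushion at 100,000 × g for 45 minutes and capture from the interface. A short step gradient is better if you need a tag-independent comparison, though its endosomal fractions will contain Golgi and other membranes.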